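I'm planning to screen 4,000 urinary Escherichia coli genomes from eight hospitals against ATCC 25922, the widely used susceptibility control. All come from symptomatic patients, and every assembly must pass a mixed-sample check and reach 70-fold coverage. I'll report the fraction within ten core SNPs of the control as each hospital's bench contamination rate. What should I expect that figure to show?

Poor sequence is the usual worry with close matches, but your coverage and purity requirements deal with that. I'd question the step from "looks like the control" to "came from the control tube". Any widely shared strain might have living descendants outside laboratories, too little changed to be told apart.

This happens with Salmonella Typhimurium ATCC 14028, possibly through repeated escape. It is only a suspicion for your strain, and some other Salmonella laboratory strains show little sign of it. I can't predict your number, but any real infections among the matches would be blamed on hospital technique and lost as cases.

A near-exact match alone doesn't establish contamination, so call the figure "control-like isolates" and investigate it. Look for matching genomes recovered by independent laboratories that don't use 25922, and confirm their sources with the submitters. Such recoveries would support circulation. For your own matches, check whether control and specimen were handled together, compare plasmids, prophages and engineered markers with the hospital's stock, and ask about patient exposures. Where possible, have fresh urine cultured elsewhere. Leave patients provisionally counted unless that separate evidence points to contamination.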